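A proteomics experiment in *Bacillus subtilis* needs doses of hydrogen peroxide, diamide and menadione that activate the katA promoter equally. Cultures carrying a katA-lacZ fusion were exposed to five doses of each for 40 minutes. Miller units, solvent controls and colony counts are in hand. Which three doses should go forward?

Start from what produces the signal. Activity is roughly transcript level × enzyme made per transcript × fraction of enzyme still working. Ignoring older enzyme, dividing treated by control gives:

Enzyme fold ≈ mRNA fold × relative translation × relative enzyme survival.

Each oxidant can depress the last two terms differently, so matching Miller units risks overdosing the most damaging agent. Solvent controls, colony counts and promoterless vectors measure neither term.

Therefore, match doses on mRNA. Run quantitative RT-PCR for katA, lacZ and a verified steady reference on three independent cultures, including reactions without reverse transcriptase. With ΔCt = Ct(target) − Ct(reference) and near-perfect efficiency, fold = 2^(ΔCt control − ΔCt treated). Choose doses giving equal katA folds.

Miller units are usable only where both extra terms stay near one. Evidence on safe doses is thin, so check each twice. Extract from untreated LacZ-expressing cells, exposed for 40 minutes, must retain the activity of its solvent control. An identically treated constitutive fusion must lose no activity relative to its lacZ mRNA. Extract retention cannot correct the existing curves, because exposure inside cells differs.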